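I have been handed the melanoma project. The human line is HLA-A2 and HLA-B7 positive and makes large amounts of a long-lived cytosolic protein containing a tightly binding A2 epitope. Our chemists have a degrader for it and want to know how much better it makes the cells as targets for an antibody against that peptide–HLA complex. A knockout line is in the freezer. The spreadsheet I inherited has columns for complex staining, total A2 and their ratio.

That ratio worries me. It assumes that new peptides merely displace old ones on a fixed number of A2 molecules. But class I needs peptide to leave the endoplasmic reticulum efficiently and stay stable. If supply is limiting, destroying hours' worth of protein at once could increase A2 itself. Dividing by it would shrink my induction by exactly that fold increase.

So I need other specificity controls. I will check that B7 does not bind the epitope, then treat expressing and knockout cells with degrader or vehicle. I will measure antigen, complex, A2 and B7 from 30 minutes to a day, including two hours, using allotype-specific antibodies.

After subtracting stained knockout fluorescence from the complex signal, I will calculate the degrader-dependent percentage as 100 × (1 − untreated/treated). Totals get their own plot.

If only A2 rises, and only with antigen present, that supports added peptide supply. A rise in the knockout means an antigen-independent effect. If both allotypes rise only in expressing cells, I should consider other epitopes or consequences of target loss. Evidence for rising totals is narrow and comes from mouse cells, so mine may stay flat.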